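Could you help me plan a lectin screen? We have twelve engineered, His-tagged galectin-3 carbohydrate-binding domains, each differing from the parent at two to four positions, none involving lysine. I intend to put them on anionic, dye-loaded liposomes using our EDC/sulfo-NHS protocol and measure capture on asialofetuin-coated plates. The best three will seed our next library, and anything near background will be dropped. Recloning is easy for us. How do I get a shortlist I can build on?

A liposome signal reflects how a protein was attached as well as what it recognizes. Direct EDC/sulfo-NHS coupling can wipe out the signal of a working variant even when a near relative with the same lysines still binds. That is known for a viral receptor-binding domain on one anionic formulation and remains open for lectins, but you risk discarding a good parent, so I would proceed as follows.

1. Before dropping any candidate, test it uncoupled beside the parent in a dilution-series ELISA on asialofetuin, with anti-His detection and blocker-only wells. This matters most. If it binds here but is blank on liposomes, suspect the attachment. If it fails here, check folding, aggregation and a new preparation.

2. As your first choice of attachment, give the parent and all twelve candidates the same C-terminal Avi-tag.

3. Incubate 30 nmol of each protein, at 100 µM in PBS, with 7.5 µg BirA, 150 µM biotin, 10 mM ATP and 10 mm magnesium acetate for two hours at 30 °C. Exchange the buffer three times to clear free biotin.

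4. Heat an aliquot in SDS sample buffer, cool it, and add a threefold excess of neutravidin. Confirm labeling by the band shift on SDS-PAGE.

5. Prepare one batch of streptavidin liposomes and titrate the parent onto it, since more protein need not give more signal. Start around 4 nM protein with 1 µM total lipid, and confirm that the parent binds in this format.

6. Load every candidate at the chosen level onto portions of that batch.

7. Read each on asialofetuin and on blocker alone. If a candidate sticks to the blocker, change blockers, avoiding milk because its lactose competes for galectins.

Rank the background-corrected signals, keep any ELISA-positive but liposome-negative candidate for another attachment, and seed the library with the best three that bind in both formats.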